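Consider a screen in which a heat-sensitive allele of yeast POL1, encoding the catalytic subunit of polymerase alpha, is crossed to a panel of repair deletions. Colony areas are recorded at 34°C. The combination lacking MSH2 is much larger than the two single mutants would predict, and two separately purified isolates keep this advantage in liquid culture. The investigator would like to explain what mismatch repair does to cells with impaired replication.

The first thing to establish is whether these cells are still short of polymerase. Heat-sensitive proteins are often degraded, and any change that preserves them can restore growth. Replication mutants may also produce such changes at an elevated rate, while their slow growth gives improved descendants an advantage. Separate isolates face this same pressure, so their agreement cannot show that the deletion is responsible.

Take the isolates used for the growth measurements, together with the pol1 parent and a wild type. Culture them at permissive temperature, transfer them to restrictive temperature, and harvest once Pol1 has been depleted in the parent. Probe a western blot for Pol1 and a loading control. The decisive comparison is between the heated parent and each heated double mutant. If the band has returned, report a rescue accompanied by restored Pol1 and suspend the mismatch repair interpretation. Those cells no longer have the shortage under investigation.

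Genetics completes the analysis. Remove another mismatch repair gene, such as PMS1, since Msh2 also helps process recombination intermediates. A lack of rescue argues against the pathway. Obtain new double mutants by tetrad dissection, including combinations that the screen unexpectedly called neutral, because suppression can hide lethality too. Examine the protein in any rare survivor, and consider repeating the test with a degron allele.

Before attributing anything to a suppressor, backcross the isolates, restore MSH2, and sequence pol1. These tests distinguish an acquired mutation from an effect of the deletion on Pol1 abundance. How often suppressors arise in such screens is unknown.

Invoke mismatch repair only if Pol1 remains scarce, related deletions also rescue, and the advantage segregates with the deletion and is lost when MSH2 returns. A blot cannot exclude bypass or recovered activity, and for a protein that is inactivated without being degraded, the conclusion rests on genetics.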